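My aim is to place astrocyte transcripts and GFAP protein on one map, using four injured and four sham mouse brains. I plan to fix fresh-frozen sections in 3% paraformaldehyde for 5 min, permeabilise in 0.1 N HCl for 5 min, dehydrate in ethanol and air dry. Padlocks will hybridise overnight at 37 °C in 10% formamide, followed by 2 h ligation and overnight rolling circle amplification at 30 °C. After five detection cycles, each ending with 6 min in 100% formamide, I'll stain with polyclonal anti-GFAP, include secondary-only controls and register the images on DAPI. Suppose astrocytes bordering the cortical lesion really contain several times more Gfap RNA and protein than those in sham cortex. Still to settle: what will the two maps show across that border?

Your antibody comes last, so the main question is whether GFAP survives the processing. Light fixation followed by acid, ethanol and a total of 30 min in neat formamide could extract soluble proteins or destroy a delicate epitope. GFAP, however, is abundant and assembled into poorly soluble filaments, and a polyclonal antibody recognises several epitopes, including ones that tolerate denaturation. To erase a severalfold difference, loss would have to be nearly complete or strongly selective for reactive astrocytes. Neither is likely, and moderate general loss would only dim the image.

Formamide can also weaken DAPI staining, but registration needs only recognisable nuclei. An error of a few micrometres would hardly affect a reactive zone that is roughly hundreds of micrometres wide.

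You should see Gfap spots and GFAP staining rise together in a band around the lesion, fade into the surrounding cortex and remain low in sham cortical grey matter. Any necrotic core should be sparse in both. RNA will lie mainly around cell bodies and proximal processes, while protein will outline the thickened processes further out. The maps should therefore agree regionally, though their pixels and exact fold changes need not match.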